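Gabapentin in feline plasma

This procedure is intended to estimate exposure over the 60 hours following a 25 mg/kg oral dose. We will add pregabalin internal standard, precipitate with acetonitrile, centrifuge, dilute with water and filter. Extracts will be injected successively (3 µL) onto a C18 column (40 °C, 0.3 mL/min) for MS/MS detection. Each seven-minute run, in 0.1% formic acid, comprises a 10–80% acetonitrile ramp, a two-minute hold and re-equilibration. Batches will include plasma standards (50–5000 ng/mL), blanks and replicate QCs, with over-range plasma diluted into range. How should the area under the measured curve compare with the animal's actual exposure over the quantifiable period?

It helps to start with the concentrations you will meet. Taking a distribution volume of roughly 0.7–1 L/kg, good absorption and a half-life of three to four hours, I would expect a peak near 20,000 ng/mL and an AUC of roughly 150,000 ng·h/mL. Early samples will need five- to tenfold dilution, and concentrations should reach 50 ng/mL after about nine half-lives, or around 30–36 hours.

That wide span makes carryover between successive injections worth considering. At an illustrative 0.1%, a 5000 ng/mL sample adds 5 ng/mL to the next, and an undiluted peak adds 20 ng/mL. This could distort a point near the quantification limit, but even 20 ng/mL added throughout 36 hours contributes only about 0.5% of the AUC. A 5% error would require around 200 ng/mL extra in every sample, which your blanks would plainly reveal. Gabapentin is also water-soluble and weakly retained on C18, so it should wash out readily. Placing one blank after the top standard will confirm that.

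Saturation of the source or detector could flatten the peak, but 3 µL at the top of your range contains at most 15 ng, and nearer 1–2 ng after typical extraction dilution. Your standards cover that load, and higher samples are diluted into range.

The measured AUC should therefore closely match actual exposure over the quantifiable period, within ordinary assay error of roughly 10–15%, provided sampling captures the peak. The 48–60 hour samples will probably be below quantification, but that tail holds well under 1% of the exposure.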